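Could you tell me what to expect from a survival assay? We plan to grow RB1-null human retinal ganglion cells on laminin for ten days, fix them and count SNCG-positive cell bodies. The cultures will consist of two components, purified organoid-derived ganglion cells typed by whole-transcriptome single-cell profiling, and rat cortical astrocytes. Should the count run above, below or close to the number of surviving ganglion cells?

You are letting one stain name a cell type in a mutant, which goes wrong when another population has taken up the same marker. Intact RB1-null organoids contain such a population. Their dividing cone precursors stain for SNCG, so ganglion cells can seem to multiply while their share falls, and a cone marker has to be read in each counted cell.

That error needs cone precursors in the dish, however. Your only retinal cells are ganglion cells, identified independently from many genes, and cortical astrocytes do not produce cones.

Expect the count to lie close to the number of survivors. Stain for SNCG with a nuclear dye, sample fields evenly across each well, and count the positive cell bodies with intact nuclei, as you planned.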